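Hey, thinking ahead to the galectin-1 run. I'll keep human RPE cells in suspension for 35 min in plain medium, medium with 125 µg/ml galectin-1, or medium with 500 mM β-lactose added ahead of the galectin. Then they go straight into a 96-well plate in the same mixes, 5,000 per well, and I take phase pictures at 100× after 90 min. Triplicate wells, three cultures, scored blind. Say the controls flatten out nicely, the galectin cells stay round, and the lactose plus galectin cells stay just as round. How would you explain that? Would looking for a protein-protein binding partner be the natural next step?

Let's start with what sugar competition assumes. It comes from work with purified lectins, binding assays and red cell agglutination, where the readout needs no active cell behaviour and the sugar can be treated as an inert competitor. Here we need living RPE cells to assemble adhesions, polymerise actin and push their membranes outward, so the sugar must leave all of that working.

Now we add up the osmoles. Medium is about 300 mOsm, and 500 mM lactose, which barely enters cells, takes us to roughly 800 or more. The cells lose a large share of their water within minutes and stay in that mix for 125 minutes. A modest osmotic increase might only slow spreading, but nearly tripling the osmolarity should largely stop it, with or without galectin.

Could the lactose simply have failed to compete? We have roughly 9 µM galectin-1 subunits, and lactose binds with a dissociation constant of a few hundred micromolar, so the sites should be saturated. We have probably blocked the lectin and replaced its effect with another cause of round cells.

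So we can say that galectin-1 inhibits spreading, but the lactose wells most likely show hypertonic stress and tell us nothing about carbohydrate dependence. Looking for a protein-protein partner would be premature. We should repeat with about 20 to 50 mM lactose, adding lactose alone and matched sucrose with and without galectin. I expect lactose to restore spreading while sucrose does not. Only if cells spread in lactose alone but stay round with lactose plus galectin should we pursue carbohydrate-independent binding.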